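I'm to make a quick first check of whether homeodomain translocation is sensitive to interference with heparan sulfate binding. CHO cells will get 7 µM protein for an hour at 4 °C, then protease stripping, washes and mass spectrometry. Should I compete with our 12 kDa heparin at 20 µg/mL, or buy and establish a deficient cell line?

Surface-bound protein would be most people's concern, but the stripping covers that. I do notice about four proteins for every chain, with space for only three. A crowded, multivalent competitor can turn its ligand into aggregates, and in warm cells heparin can raise uptake severalfold, probably because those aggregates are endocytosed.

That route needs working endocytosis, and my incubation is at 4 °C. What remains is direct translocation, which appears to require heparan sulfate anchored in the membrane. In the cold, even doses that enhance at 37 °C are expected to inhibit.

Ordinary competition will do, then, and saves weeks on a first check. I'll run protein with and without heparin, both at 4 °C, and read a fall as competition.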